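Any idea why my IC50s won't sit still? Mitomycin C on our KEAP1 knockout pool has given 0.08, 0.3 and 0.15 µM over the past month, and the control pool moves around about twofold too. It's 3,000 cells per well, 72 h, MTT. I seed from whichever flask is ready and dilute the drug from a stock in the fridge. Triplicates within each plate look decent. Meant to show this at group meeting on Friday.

My best bet is flask condition, since confluence at seeding changes growth and both pools are moving. Split on a fixed schedule and seed both at about 70% confluence. Check that vehicle wells aren't confluent at 72 hours, and drop to 1,500 cells if they are.

Next is the stock, because mitomycin C degrades in solution and can precipitate when cold. Freeze fresh, single-use DMSO aliquots away from light, and compare old and new on one plate. If only the knockout keeps wandering, blot KEAP1 and NQO1 for pool drift and thaw an early vial.

For Friday, plot all three runs on a log axis, with knockout/control ratios wherever they ran together. Twofold variation is common with MTT, and the ratio may be steadier.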